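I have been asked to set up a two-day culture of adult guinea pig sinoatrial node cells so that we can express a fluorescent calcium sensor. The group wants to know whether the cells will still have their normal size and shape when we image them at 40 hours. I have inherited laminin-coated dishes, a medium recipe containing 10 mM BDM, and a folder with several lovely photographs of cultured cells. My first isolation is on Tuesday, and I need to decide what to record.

The natural first move would be to follow the recipe, find some handsome cells and compare them with fresh ones. But a deteriorating culture could pass that test. Adult mouse node cells in 10 mM BDM shorten and round up by 40 hours, as they do with no contraction uncoupler, while a few go on looking fresh. My folder could contain just such exceptions.

So the supplement is my main decision. For mouse cells, 20 µM (S)-nitro-blebbistatin holds both length and the spindle-shaped fraction. Ordinary blebbistatin at about 6.5 µM holds length, but loses a few spindles and is autofluorescent. Results differ between laboratories, and doses may not transfer to guinea pig, so I must test these starting points myself.

1. I will divide every isolation among those two drugs, BDM and no supplement.
2. I will plate on laminin with the assigned drug and 10% serum. After four hours at 37°C, I will change to serum-free medium with the same drug and the vector.
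3. I will photograph wide fields at random positions at 0 and 40 hours, without hunting for good cells.
4. I will calculate spindle percentage as 100 × elongated cells / all cells, rounded ones included. Cells per field will tell me about detachment.
5. I will trace midline lengths and note whether I included rounded cells. Both measures belong in my report, since spindles can become scarce while staying long.
6. I will use about three isolations to estimate the decline and its spread, then choose a sample size that can detect a fall in BDM. My plots will start at zero.
7. After washout, I will compare firing rate, maximum diastolic potential and action potential amplitude with fresh cells, and also compare membrane HCN4 staining.

Even a good outcome will not prove equivalence to fresh cells or tell me anything beyond 40 hours.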